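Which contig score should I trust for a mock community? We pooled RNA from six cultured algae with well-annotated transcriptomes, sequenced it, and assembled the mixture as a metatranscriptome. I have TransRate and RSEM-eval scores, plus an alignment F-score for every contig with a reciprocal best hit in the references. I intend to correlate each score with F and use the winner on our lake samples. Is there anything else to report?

Report the comparison twice, once on all matched contigs and once without those that either tool scores at the bottom.

Both programs allocate multimapping reads probabilistically, in a mixed culture just as in one species. A correct algal contig lying inside a longer one can be stripped of reads and marked worthless. That is a fair penalty for redundancy, but your F-score does not measure redundancy, and these rows can be enough to swap the winner.

Plot score against F and look for a bottom band reaching high accuracy. Flag TransRate's minimum and, as a starting rule, RSEM-eval impact scores at or below zero. Verify that accurate flagged contigs have almost no assigned reads and sit within other contigs, since misassemblies also score badly.

For each analysis, use identical rows for both tools and average ranks for ties. Give the row count, both Spearman correlations, and their difference with a paired bootstrap interval. Include your rules and each tool's flagged count. Never show only the filtered version, which selects on the scores under test. Declare a winner only if the two versions agree.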